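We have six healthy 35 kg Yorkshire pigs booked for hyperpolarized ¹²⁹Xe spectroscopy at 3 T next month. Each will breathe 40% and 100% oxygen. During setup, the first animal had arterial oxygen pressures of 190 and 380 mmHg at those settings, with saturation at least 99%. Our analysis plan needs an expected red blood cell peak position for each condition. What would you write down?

I would write 208.7 and 206.8 ppm, from shift ≈ 208.8 − 0.01 × (PaO₂ − 180), where PaO₂ is arterial oxygen pressure in mmHg. A human saturation calibration would predict almost no difference. However, the porcine shift decreases with oxygenation, opposite to ours, and appears not to stop at full saturation. The membrane peak should remain around 197 ppm, narrowing the separation from about 12 to 10 ppm. These figures are provisional, so draw arterial blood before every scan, randomize the order, and calibrate your pigs' shifts against measured pressure.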